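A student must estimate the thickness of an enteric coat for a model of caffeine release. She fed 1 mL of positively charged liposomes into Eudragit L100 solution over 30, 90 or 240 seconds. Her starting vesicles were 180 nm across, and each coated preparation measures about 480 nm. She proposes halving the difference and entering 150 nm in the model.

Light scattering sizes a cluster as one particle, so matching diameters can reflect matching aggregation.

1. Why is her thickness doubtful? Every feed was gradual, probably allowing vesicles already made negative to capture positive latecomers.

2. What should precede the modeling? She should inject the milliliter within four seconds into excess polymer under strong stirring, in replicate. Lower size and polydispersity would indicate that clusters inflated her estimate.

3. What if clusters survive? She should test weaker and stronger polymer solutions. Insufficient polymer causes aggregation, but adding more can also increase size.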